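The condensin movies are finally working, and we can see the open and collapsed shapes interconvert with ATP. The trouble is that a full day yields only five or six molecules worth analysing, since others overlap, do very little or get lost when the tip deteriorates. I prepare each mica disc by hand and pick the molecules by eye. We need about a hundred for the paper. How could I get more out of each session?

I would first get several well-separated molecules into every movie, and then cut the time spent on poor samples and failing tips. Reaching 15 usable molecules a day would finish the job in about seven sessions, without changing the buffer and surface that finally work.

Spend one morning on a twofold dilution series with a fixed adsorption time and rinse. Aim for three to five separate molecules in a field of 300 to 400 nm, provided you can still resolve the shapes and their shortest dwell times. If overlaps persist at low coverage, they are probably aggregates, so spin the protein for ten minutes in a cold microfuge before diluting. Glue a batch of mica stages the day before and cleave each just before use.

Inactive molecules are most likely stuck too firmly or losing activity during the day. If the proportion is poor from the start, try a slightly higher salt concentration. Should that fail and you coat with polylysine, check whether more are active on bare mica, accepting some wandering, since the coating may restrain their shape changes. If activity worsens with time, use fresh single-use protein aliquots and fresh Mg-ATP, and replace the sample every 30 to 45 minutes.

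Tips often deteriorate by picking up loose protein, so rinse thoroughly, avoid aggregates and keep the setpoint near 90% of a small free amplitude. Have three or four cantilevers ready and swap as soon as features double or broaden. If you use deposited carbon tips, brief plasma cleaning or regrowth can recover them.

At the microscope, survey 1 to 2 µm, mark the isolated, intact molecules and visit each group for a fixed time, perhaps two minutes if that captures several transitions. Queue the positions if your software allows it, and leave analysis until later. Choose by shape and separation rather than activity, and report the inactive fraction, since picking lively molecules biases the kinetics.

Also revisit the movies you discarded. Those cut short by a failing tip still contribute transitions and observation time if you treat unfinished dwells as censored, so you may be closer to a hundred than you think.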